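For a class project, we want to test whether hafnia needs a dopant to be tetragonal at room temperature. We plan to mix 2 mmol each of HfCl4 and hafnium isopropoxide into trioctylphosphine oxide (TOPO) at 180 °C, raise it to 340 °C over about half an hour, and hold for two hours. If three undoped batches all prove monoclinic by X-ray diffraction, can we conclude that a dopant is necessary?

All three batches would share one heating history, with the reactants present from the cool end onward. When a solid can begin forming during that approach, the product may tell you more about the route than about which structures the composition allows. Repeats just reproduce the route.

Yours is known to give monoclinic rods. The crystals probably start between 200 and 340 °C, where growth runs along one axis, whereas small, rounded crystals are thought to stay tetragonal through their surface energy. You would be crediting a missing dopant with an effect of your heating schedule.

So no, you couldn't conclude that. The same undoped precursors give tetragonal dots when dropped into TOPO that is already at 340–390 °C, and your project should include this condition. Premix the solids in a glovebox and heat 10 g of degassed TOPO separately. With supervision, a shield and hood venting, add the powder in one go under counterflowing argon, stirring vigorously. Use 340 °C and two hours to match your other batches. An extra run at 390 °C should remain tetragonal, with slightly smaller particles.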